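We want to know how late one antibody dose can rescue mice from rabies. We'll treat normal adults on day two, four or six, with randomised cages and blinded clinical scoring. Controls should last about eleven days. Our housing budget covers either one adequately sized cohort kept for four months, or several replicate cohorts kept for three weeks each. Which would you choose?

Scoring bias is the usual objection, but your blinding deals with that. Think instead about stopping the clock while a one-off intervention is still acting. If its target remains able to reproduce, failures get pushed beyond the last observation, and replication just repeats that error more precisely.

Your antibody could hold virus down past day 21 without the mice ever gaining control. With a 13-day half-life, for example, nearly half of a day-six dose would still be there. The short cohorts could therefore make the rescue window look wider than it is.

Take the four months. Outliving controls doesn't establish survival, because a lone dose sometimes just defers disease, even in normal mice. Rebound can come two to three weeks after treatment, and death as late as ten weeks after infection. Experience differs from lab to lab, so use this cohort to find out what yours do. Keep scoring to the end, image the inoculation site, spine and brain if you can, and run quantitative RT-PCR on survivors' brains. Don't pool the dosing days. Sooner is generally better, but there's a weakly supported exception, so judge each day by its own final survival.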